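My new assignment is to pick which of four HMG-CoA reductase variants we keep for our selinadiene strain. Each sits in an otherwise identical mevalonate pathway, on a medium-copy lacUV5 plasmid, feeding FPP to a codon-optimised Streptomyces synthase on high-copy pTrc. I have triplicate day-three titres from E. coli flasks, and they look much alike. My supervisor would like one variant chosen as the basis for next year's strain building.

Before choosing, I'll repeat the ranking with a T7-driven synthase in a DE3 derivative of our host. Similar titres needn't mean similar reductases. All four strains may be waiting on the final enzyme, since neither copy number nor codon choice guarantees enough of it from trc. A better reductase would then just add to a pool of FPP that inhibits mevalonate kinase, and I could discard our best variant.

The synthase gets its own ColE1-type T7 plasmid, while the four pathway plasmids stay at their present moderate strength. I'll pair each with the trc version in that host too. An IPTG series is useful, but it can't replace recloning because it moves both modules together.

I'll read product on days one, two and three, normalised to aqueous volume and corrected for solvent loss, and assay soluble synthase and FPP. A roughly threefold rise is plausible, though the precedent is too narrow to count on. If enzyme rises, FPP falls and titre climbs, I'll choose from the T7 ranking. If FPP remains high, folding or slow catalysis needs attention first.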